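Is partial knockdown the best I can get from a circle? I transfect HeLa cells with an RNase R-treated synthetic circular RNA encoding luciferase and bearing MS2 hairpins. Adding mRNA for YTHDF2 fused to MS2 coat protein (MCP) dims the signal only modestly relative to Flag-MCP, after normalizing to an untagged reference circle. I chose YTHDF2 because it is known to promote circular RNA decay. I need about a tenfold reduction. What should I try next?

Readings like yours reflect everything a bound protein does to output, possibly including recruiting other repressors, so its natural substrate is a poor guide. Try tethering CNOT7 and DCP1A. Although your circle has no tail or cap, each can lower output roughly tenfold or more. Catalysis does not predict success here, since inactive CNOT7 still works and the decapping enzyme DCP2 may do nothing. Deliver each fusion as capped, tailed mRNA, divide its normalized 48-hour signal by that of Flag-MCP, and keep whichever gives less. The evidence is slim, so run YTHDF2 alongside.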